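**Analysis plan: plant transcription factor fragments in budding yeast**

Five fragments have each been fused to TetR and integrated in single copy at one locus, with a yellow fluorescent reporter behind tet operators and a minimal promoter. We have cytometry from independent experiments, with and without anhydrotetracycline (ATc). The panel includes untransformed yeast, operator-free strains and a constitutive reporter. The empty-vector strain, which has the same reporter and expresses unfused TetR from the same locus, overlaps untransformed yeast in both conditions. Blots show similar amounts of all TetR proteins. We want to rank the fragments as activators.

Fragments will be ranked by the fluorescence that ATc removes.

That measure overstates activity in systems where TetR itself turns on the reporter, as can happen in *Plasmodium berghei*. ATc releases the complete fusion, so any output due to TetR gets counted toward the fragment. Our empty-vector strain is a matched TetR-only control, and it sits at autofluorescence. There is no such output to remove, and the standard analysis applies.

1. We will apply the same single-cell gate to all samples, compare cultures at the same growth phase, and take each sample's mean fluorescence.
2. Within each experiment, we will calculate each fragment's activity as the untreated mean minus the ATc-treated mean.
3. We will check that treated cultures fall to background. If shutoff is incomplete, the difference will understate activity, so we will use the untreated fusion minus the untreated empty vector throughout.
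4. We will call a fragment active when its untreated signal significantly exceeds that of the empty vector, allowing for five comparisons. The unit of replication will be the independent experiment.
5. We will confirm that the signal disappears in the operator-free strains, which shows that it depends on binding at the operators.
6. We will rank active fragments by mean activity with confidence intervals, and give each as a percentage of the background-corrected constitutive signal for scale.
7. We will list percentage repression separately, as 100 × (untreated − treated) / (untreated − untransformed). This describes how well each switch closes.

We will not express activity as a fold change over the background-corrected empty vector, because dividing by a value near zero gives unstable results.

The ranking will apply to this reporter in yeast. It can provide a shortlist for work in plant cells, where both the fragments and unfused TetR would need to be measured afresh.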